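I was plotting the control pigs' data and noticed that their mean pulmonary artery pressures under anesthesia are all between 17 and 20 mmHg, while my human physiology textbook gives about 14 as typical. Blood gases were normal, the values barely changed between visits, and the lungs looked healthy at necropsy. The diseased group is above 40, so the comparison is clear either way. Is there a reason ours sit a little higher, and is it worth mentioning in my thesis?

Those are normal values for anesthetized pigs, and your stable readings, normal gases and healthy lungs all support that. They commonly sit a little above the human figure for two reasons:

- Pigs have more muscular, reactive pulmonary arteries and tend to have higher resting resistance.
- The textbook value comes from awake people breathing spontaneously, whereas anesthesia, positioning and any positive pressure ventilation can shift readings by a few mmHg.

It deserves one sentence in the thesis, such as: "Control mean pulmonary artery pressures were 17 to 20 mmHg, consistent with values in healthy anesthetized pigs." Cite a study using pigs of similar size, and give the anesthetic, ventilation settings and transducer zero level in your methods. No further checks are needed.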